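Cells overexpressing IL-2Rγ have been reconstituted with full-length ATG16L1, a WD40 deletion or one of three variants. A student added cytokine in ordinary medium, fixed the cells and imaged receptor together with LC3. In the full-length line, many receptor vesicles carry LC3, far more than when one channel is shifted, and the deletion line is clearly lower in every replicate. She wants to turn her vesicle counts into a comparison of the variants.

If vesicles enter LC3 compartments at rate r and remain for time t, a snapshot catches about r × t. When t is tiny, every genotype approaches background. That probably explains why IL-10RB needs bafilomycin A1 pretreatment to expose its WD40-dependent overlap.

Here, ligand alone already gives abundant overlap and distinct controls, so the product is large enough and no drug is needed. She should use her existing images, calculate f = LC3-positive receptor vesicles/all receptor vesicles per cell, and report vesicle totals separately. Each variant's score is then (f_variant − f_deletion)/(f_full-length − f_deletion).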